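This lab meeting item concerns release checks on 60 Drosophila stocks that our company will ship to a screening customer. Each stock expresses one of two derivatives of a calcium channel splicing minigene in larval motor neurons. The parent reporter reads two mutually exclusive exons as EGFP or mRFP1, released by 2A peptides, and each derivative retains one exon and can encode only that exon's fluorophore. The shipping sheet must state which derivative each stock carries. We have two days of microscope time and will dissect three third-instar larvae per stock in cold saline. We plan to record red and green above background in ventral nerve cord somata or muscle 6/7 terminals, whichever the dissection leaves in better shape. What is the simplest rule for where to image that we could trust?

Your rule depends on whether the imaging site could change which derivative you call.

The obvious worry is that splicing differs between motor neurons, so the mixed population in the nerve cord might disagree with the few neurons supplying muscles 6 and 7. That would matter for the parent reporter, where colour reports a choice between exons. Each of your derivatives, however, can encode only one fluorophore. Skipping or inefficient use of the retained exon could dim a cell, but it could not turn a green stock red.

Could the protein be confined to one compartment? The 2A peptides release the fluorophores, so they should spread through the cytoplasm without depending on channel trafficking. Terminals may be fainter than somata, and mRFP1 is dimmer than EGFP, but again the consequence is a weak signal rather than the wrong colour. You are identifying a construct, so brightness need not be comparable between sites.

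Could background mislead you? Gut and cuticle autofluoresce, but neither resembles motor neuron somata or strings of boutons, and you already require signal above background. Dissection damage could lose signal, which favours choosing the better-preserved site. Requiring both sites in all 60 × 3 = 180 larvae would use up microscope time without making a clear call more informative.

Image whichever site the dissection leaves in better shape, as you planned, and record both channels. Green alone identifies the EGFP derivative, and red alone identifies the mRFP1 derivative. I expect the two sites to agree wherever there is signal, and I am very confident of that because it follows from what the constructs can encode. Just leave a stock unassigned and recheck it if it shows neither colour, both colours or disagreement among its three larvae.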